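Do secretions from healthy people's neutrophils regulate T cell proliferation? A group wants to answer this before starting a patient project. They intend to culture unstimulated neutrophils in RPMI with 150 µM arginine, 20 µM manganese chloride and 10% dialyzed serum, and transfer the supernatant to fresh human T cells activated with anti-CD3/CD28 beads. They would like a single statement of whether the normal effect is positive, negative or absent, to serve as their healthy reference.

Begin with what the T cells receive. A supernatant contains whatever the neutrophils added and lacks whatever was consumed. Here, a stimulatory effect is present within minutes, while released arginase steadily removes arginine. Measured proliferation reflects both.

An enzyme assay reports a rate, but the arginine remaining depends on accumulated consumption:

Arginine remaining = starting arginine − (average consumption rate × conditioning time).

Substantial activity can therefore coexist with enough arginine for growth. That is the position at 24 hours, when supernatant raises proliferation above unconditioned medium. By 48 hours depletion makes it suppressive, and by 72 hours proliferation is abolished. Neither one harvest nor an arginase reading can supply the single statement the group wants. The design follows from the terms of the equation.

1. Vary time, since it changes the direction. Collect at 30 minutes and 24, 48 and 72 hours.
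2. Hold the other terms steady. Use 2.5 million neutrophils/ml and keep arginine at 150 µM. A tenth of that density gives no suppression at 72 hours, and the roughly 1 mM arginine in standard RPMI can prevent it.
3. Block consumption to see what it hides. Make paired cultures with 1 mM nor-NOHA, added at the start because an inhibitor cannot restore arginine already lost. Expect no extra effect at 24 hours and a boost in place of suppression at 72.
4. Account for drug carryover. Incubate cell-free media with and without inhibitor, and divide proliferation in each supernatant by that in its matching control. Ratios above one show stimulation.
5. Confirm the cause independently. Prevent suppression with 500 to 1,000 µM arginine or 100 µM INCB001158 throughout conditioning.

These ratios describe this medium, and extending the boost to complete serum would require repeating the inhibited comparison in both sera. The group should adopt the paired time course as its healthy reference and run patient samples on the same schedule.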